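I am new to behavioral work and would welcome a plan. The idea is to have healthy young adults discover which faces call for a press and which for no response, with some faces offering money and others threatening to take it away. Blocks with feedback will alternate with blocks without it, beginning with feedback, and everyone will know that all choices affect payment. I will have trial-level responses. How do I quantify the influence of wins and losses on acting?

The quantity you want is Pavlovian bias, and the main decision is to estimate it once for each block type. When healthy young adults learn this task with faces, the measured bias is around 40% greater without feedback. Overall accuracy is slightly higher in those blocks, so a routine performance check gives no warning, and a session-wide score blends two different values.

1. Tabulate accuracy by participant, block and condition. The conditions are go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid.

2. Compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), and summarize it by block type.

3. Plot every condition. Without feedback, people press less mainly for loss cues, so go-to-avoid worsens while nogo-to-avoid improves. Both changes enlarge the score. Nogo-to-win improves a little, and go-to-win hardly moves.

4. Fit accuracy ~ action × valence × block type × centered block number, with participant random effects. Assign +0.5 to nogo, avoid and no-feedback, and −0.5 to their opposites. A positive action × valence × block type term indicates extra bias without feedback.

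5. Examine order directly, because that model handles only a straight-line trend. What produces the gap remains open, and your first feedback block contains the trials on which people are still guessing. Remove it. For each no-feedback block that still has a feedback block on either side, subtract the mean bias of those two from its own. Average these differences within each person and obtain a confidence interval across people.

6. Repeat that comparison after converting each accuracy to ln[(correct + 0.5)/(errors + 0.5)]. The additions keep perfect scores finite.

If the difference survives on both scales, report the block types separately and attribute no cause. If it survives on one, keep them apart and describe it as scale-dependent. If it disappears with a narrow interval, the first thing to try is modeling early learning and pooling the later blocks. If the interval is too broad to decide, publish the two estimates.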